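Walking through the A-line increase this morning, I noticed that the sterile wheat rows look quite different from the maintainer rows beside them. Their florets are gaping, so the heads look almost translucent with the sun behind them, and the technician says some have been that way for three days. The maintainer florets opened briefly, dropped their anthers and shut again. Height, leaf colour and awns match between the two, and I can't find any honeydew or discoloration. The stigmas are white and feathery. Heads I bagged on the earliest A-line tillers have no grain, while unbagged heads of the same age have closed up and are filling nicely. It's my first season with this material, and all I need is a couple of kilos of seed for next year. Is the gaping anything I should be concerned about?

No, the gaping is just what a good male-sterile wheat should do. A fertile floret pollinates itself and closes promptly, as your maintainer does. In an unfertilised floret, the ovary swells sideways and pushes the lemma and palea apart, exposing the stigmas to passing pollen for several days. That gives sterile heads their translucent look.

Your other observations fit. The empty bagged heads show that those plants are sterile, while the filling, unbagged heads show that pollen is reaching them. White, feathery stigmas at three days should still be receptive, and those florets will close once fertilised.

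For a couple of kilos, you probably need only carry on. If you want to help the later tillers, draw a rope or cane across the maintainer rows on dry mornings while they are shedding. This is also the easiest time to spot and pull any A-line plants with plump, shedding anthers, so walk the rows with the sun behind the heads.

Expect fewer grains per head than on the maintainer. At 15 grains per head and 40 mg per grain, two kilos takes about 3,300 heads. Harvest and thresh the A-line separately, since you can't reliably sort the seed afterwards, and save some maintainer seed for the next increase.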